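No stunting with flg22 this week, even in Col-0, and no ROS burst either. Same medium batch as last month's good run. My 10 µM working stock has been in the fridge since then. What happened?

Your flg22 working stock has most likely gone off. Over a month in the fridge, dilute peptide can stick to the tube or be degraded by microbes, and it's the obvious link between the two failed assays.

Make a fresh dilution from a frozen concentrated stock, or dissolve new powder. Before committing another week to seedlings, run a ROS plate with Col-0 discs rested overnight in water. Compare fresh and old peptide at 100 nM alongside water, with about eight discs each. Include 100 nM elf18 or 1 µM Pep1 if you have either.

If fresh flg22 works and the old doesn't, bin the fridge tube and carry on. If only the other elicitor works, suspect the master stock, so check the dilution arithmetic and then borrow or order another lot. If nothing responds, add a little dilute hydrogen peroxide to the luminol and HRP mix, which should light up immediately. Replace those reagents if it stays dark, and otherwise try borrowed peptide on healthy Col-0 from another seed batch.

For future runs, keep small aliquots at 1 mM in low-binding tubes at minus 20 or minus 80 °C, and dilute on the day. Including 0.1% BSA in intermediate dilutions reduces losses to plastic, provided you filter sterilise the diluent and give the mocks the same.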